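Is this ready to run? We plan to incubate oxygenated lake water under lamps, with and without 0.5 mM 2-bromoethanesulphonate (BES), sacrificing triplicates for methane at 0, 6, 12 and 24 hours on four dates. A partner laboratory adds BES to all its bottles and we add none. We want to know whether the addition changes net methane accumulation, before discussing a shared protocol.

Comparing bottles with and without an inhibitor can mislead when the difference is credited to one target although several processes respond. An inhibitor of amyloid cluster formation on fibrils, for instance, also neutralises clusters formed elsewhere, which then get assigned to the wrong route.

BES can likewise do two things in water like yours, inhibiting methanogens and stimulating other methane production, so equal rates would not exclude methanogens. But that mistake requires a claim about who makes the methane. You are asking whether the additive changes the total, and any stimulation belongs in that answer.

Go ahead as planned. Compare the slopes for each date, and report the difference, whichever its sign, with a confidence interval as the net effect of BES.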